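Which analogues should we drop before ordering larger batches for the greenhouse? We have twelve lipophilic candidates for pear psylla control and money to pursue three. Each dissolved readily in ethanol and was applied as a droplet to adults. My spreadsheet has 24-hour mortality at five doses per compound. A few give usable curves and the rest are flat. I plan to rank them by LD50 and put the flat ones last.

Retest with 0.01% Tween-80 in every dose and control before you drop anything. Ethanol can dissolve a compound completely yet deliver little into the insect, understating potency by tenfold or more. Your analogues need not suffer equally, so a flat curve could be hiding your best candidate.

Dilute a 1% (v/v) ethanolic Tween-80 stock hundredfold in ethanol, and use that for dissolving and for all serial dilutions. Keep your present doses at first, with about ten adults per dose in each of three cohorts. At 24 hours, confirm that vehicle mortality is below 10%. Correct the treated proportion dead, T, for the control proportion, C, using (T − C)/(1 − C). Recenter the doses if needed, then rank the new LD50s, giving confidence intervals and the vehicle.

Support for this effect is narrow, so verify it in pear psylla by running ethanol-only doses and controls alongside. An analogue that works only with Tween belongs in the running. One that fails both ways can be set aside or tried with another adjuvant.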